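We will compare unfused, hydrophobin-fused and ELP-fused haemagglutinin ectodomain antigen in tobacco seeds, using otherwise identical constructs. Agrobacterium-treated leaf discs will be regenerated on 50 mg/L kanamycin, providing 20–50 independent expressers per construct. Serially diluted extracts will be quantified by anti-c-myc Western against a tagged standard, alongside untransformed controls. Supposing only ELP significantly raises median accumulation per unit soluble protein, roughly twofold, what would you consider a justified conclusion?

Independent transformants can differ widely through insertion site and copy number, so I would first ask whether the ELP plants could simply have received better insertions. To double the median across 20–50 expressers, that advantage would have to run through much of the group. With otherwise identical constructs and the same transformation and selection, there is little reason to expect that, and a few high-copy plants would barely move a median.

The other question is whether twice the signal means twice the antigen. ELP adds mass and can change transfer, but each molecule carries the same c-myc tag, and serial dilutions let you stay within the linear range. A twofold detection bias in favour of the larger protein is unlikely. Just compare intact bands as molar or haemagglutinin equivalents, so that the partner's mass is not counted as extra antigen.

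I would conclude that ELP fusion raises typical accumulation of extractable haemagglutinin about twofold per unit soluble seed protein among expressing tobacco lines, while hydrophobin gave no detectable increase under these conditions. That leaves room for a small hydrophobin effect and doesn't identify whether ELP acts through synthesis or stability. It is a sound reason to take the ELP construct forward to purification yield and antigenicity testing.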